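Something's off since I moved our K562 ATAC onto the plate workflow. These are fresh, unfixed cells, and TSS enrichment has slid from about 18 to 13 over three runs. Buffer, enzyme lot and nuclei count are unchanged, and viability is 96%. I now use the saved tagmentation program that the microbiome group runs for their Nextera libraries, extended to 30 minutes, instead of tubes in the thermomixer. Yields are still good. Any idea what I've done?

You're very probably tagmenting at 55 °C. That's the standard Nextera temperature for purified DNA, whereas ATAC normally runs at 37 °C. Half an hour at 55 °C can disturb unfixed chromatin and increase background insertion, lowering TSS enrichment while yields stay good.

Open the program and check. Save your own copy at 37 °C for 30 minutes, with the lid around 45 °C, and add stop or binding buffer promptly at the end.

If it already says 37 °C, the next suspect is mixing, since nuclei settle without the thermomixer. Resuspend them well when adding the enzyme, and use a plate shaker or mix gently halfway through. After that, look for leftover wash buffer diluting the reaction, or nuclei sitting in lysis buffer longer while you work across the plate, especially if scores follow loading order.

To confirm, split one nuclei prep between the saved program, the plate at 37 °C and a thermomixer tube, then sequence a couple of million pairs each. If only the tube returns to 18, plate handling is the problem.

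The three runs at 13 should still be usable, but treat them as a separate batch in any differential analysis.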